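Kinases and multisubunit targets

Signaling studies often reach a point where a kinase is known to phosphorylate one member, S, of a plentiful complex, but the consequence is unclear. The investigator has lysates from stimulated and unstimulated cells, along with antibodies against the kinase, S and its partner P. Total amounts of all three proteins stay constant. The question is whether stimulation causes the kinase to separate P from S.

Most people would first precipitate S and blot for P. That measures the average complex, so the expected loss is only the fraction bound to kinase multiplied by the proportion of those that shed P. With 1% bound, even complete separation is invisible on a blot.

The decisive step is to precipitate the kinase instead.

1. Choose an antibody that recognizes it regardless of phosphorylation, and confirm that binding survives your detergent.
2. Precipitate from milligrams of each lysate, with an IgG control.
3. Blot for all three proteins, exposing eluates separately from inputs.
4. Calculate P/S and S/kinase.

Lower P/S with constant S/kinase indicates altered composition, which may reflect either remodeling or a preference for free S. A parallel decline in both subunits means that less complex is bound.

Very brief interactions escape this method, and S remains the proper bait if altered complexes build up after release. Support comes mainly from semiquantitative work on Akt and TSC1–TSC2, so check a new system with a kinase inhibitor and a parallel S precipitation.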